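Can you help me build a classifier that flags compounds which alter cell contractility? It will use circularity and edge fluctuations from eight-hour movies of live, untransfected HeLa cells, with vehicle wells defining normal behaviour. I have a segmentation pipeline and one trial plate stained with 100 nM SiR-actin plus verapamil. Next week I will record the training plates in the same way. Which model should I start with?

Most people would train a random forest straight away, but your normal class may already be distorted. SiR-actin stabilises filaments and can make HeLa cells bleb within six hours at 100 nM, or within one when verapamil is added. Record the training plates with weaker-binding SiR-XActin instead, adding 0.5–1 µM two hours beforehand at 37°C, without verapamil or washing. Keep it in the compound medium too. The evidence is mainly the developers' qualitative observations, so first compare shapes against solvent-only wells in transmitted light for ten hours. Then train the forest.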